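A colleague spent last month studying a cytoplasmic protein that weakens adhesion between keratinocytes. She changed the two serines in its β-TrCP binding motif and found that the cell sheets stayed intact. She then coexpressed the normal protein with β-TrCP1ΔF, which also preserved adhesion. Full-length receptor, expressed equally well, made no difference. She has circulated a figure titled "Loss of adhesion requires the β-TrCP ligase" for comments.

The title goes beyond the experiments. Her two tests amount to disabling one docking site twice, and any protein that uses that site could be responsible. Matching receptor expression does not help, because the truncated form might stay bound longer. She should retitle the figure "Loss of adhesion requires an intact docking motif."

The most valuable addition would be keratinocytes with both β-TrCP genes knocked out, alongside parental cells and knockouts given receptor again. Each should receive vector, normal protein or serine mutant, with sheet fragmentation expressed relative to that background's vector control. Her ligase claim holds if the normal protein becomes indistinguishable from the mutant in the knockout and regains its effect with receptor. If it stays stronger, the motif does something without this ligase.

Knockdown is quicker, but a surviving effect would leave the matter open. Tetherin antagonism by HIV-1 Vpu can withstand β-TrCP siRNA even though knockout can remove almost all of its motif-dependent part. That lone example remains disputed, so she should establish what happens in her keratinocytes.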